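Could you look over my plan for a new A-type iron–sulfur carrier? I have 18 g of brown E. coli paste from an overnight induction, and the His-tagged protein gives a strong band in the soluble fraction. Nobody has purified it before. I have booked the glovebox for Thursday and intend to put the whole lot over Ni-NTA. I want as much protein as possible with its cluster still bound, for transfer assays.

Don't commit everything, because anaerobic handling can lose a carrier. Tagged mouse ISCA1 can precipitate anaerobically yet stay loaded in air, while ISCA2 purifies well anaerobically. Experience varies between labs, so test yours.

1. Purify half in air and half in the box, using identical buffers.
2. Compare UV-visible spectra first, since oxygen can change a cluster's type or site without removing it.
3. If they differ, stay anaerobic. If they match, take whichever route recovers more soluble, cluster-loaded protein.
4. If only air works, verify the cluster type independently, for example by whole-cell Mössbauer spectroscopy.
5. Assay transfer anaerobically regardless.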